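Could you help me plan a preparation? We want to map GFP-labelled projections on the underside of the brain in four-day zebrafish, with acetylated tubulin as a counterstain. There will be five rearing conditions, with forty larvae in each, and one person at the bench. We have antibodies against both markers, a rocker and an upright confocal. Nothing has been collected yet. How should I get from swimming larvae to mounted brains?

Your job has a small manual step, uncovering the part you want, that would be repeated hundreds of times. Such steps are best replaced with a treatment that acts on the whole batch. If that treatment is an enzyme, it has to be chosen together with the fixative, because tissue probably digests more easily when its proteins haven't been cross-linked.

Here the eyes, jaw and gills must come off 200 brains. Reach for paraformaldehyde out of habit, and you should budget nearly seventeen hours of dissection.

Use trichloroacetic acid (TCA) instead. After a short digestion, larvae fixed in it break up and leave their brains whole. Make 2% TCA in PBST, which here is PBS with 1% Triton X-100, and fix anesthetized larvae for several hours at room temperature. Wash several times, then rock in 1 mg/mL collagenase in PBS for 10–20 minutes. At the first sign of disintegration, or at 20 minutes, wash in PBST. Swirl gently in a Petri dish and pick out the brains.

Recovery rates aren't established, so try spare larvae first, shortening the digestion if brains fragment. Then block for an hour, start both primaries at 1:1,000 overnight, apply secondaries at 1:500, and mount in PBS.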